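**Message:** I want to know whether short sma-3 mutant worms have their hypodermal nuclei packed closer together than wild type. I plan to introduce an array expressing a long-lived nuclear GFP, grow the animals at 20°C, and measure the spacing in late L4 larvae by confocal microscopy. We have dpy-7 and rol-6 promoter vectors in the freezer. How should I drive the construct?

**Reply:** Either vector puts one protein on another gene's timetable, which matters if that protein has work to do while transcription is off. This is the suspected reason why collagen promoters, which cycle with the molts, can fail to restore length when driving a Smad. For that job, one starts with elt-3 and tries failed constructs alongside pharyngeal expression, checking locally because labs disagree.

Your array, however, supplies no Smad and has no growth to restore. The GFP only needs to be visible when you look, and a long-lived protein persists between bursts of transcription.

Use the dpy-7 vector, a standard choice for labeling larval hypodermis. Establish a line, cross the array into the other background, and measure the same body region in both at late L4.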